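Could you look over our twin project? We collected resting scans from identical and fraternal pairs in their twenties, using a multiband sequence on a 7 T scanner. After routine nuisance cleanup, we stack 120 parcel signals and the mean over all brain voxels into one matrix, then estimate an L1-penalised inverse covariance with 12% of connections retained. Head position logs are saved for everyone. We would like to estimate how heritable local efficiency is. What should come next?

Rebuild the networks first, because twins who fidget alike could inflate heritability. Your estimator, graphical lasso, stays sensitive to movement at around 5–25% density, and stacking in the brain mean offers essentially no protection.

Instead, regress each parcel on that mean by ordinary least squares, with an intercept, and estimate networks from the 120 residuals. This should weaken the movement dependence. Evidence across scanners is thin, so correlate efficiency with mean framewise displacement at matched densities of 2–50%, with and without regression. Report heritability both ways, since regression can also alter real differences.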